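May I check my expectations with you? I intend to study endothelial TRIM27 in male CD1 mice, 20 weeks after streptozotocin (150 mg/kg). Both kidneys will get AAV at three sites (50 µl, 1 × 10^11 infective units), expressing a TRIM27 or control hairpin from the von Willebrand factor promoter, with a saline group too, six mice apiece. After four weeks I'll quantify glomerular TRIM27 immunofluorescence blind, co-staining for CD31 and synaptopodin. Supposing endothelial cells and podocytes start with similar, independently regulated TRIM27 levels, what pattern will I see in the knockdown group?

The first question is whether the hairpin would also be made outside the endothelium. Injected AAV can enter several renal cell types, but expression here depends on the endothelial von Willebrand factor promoter, assuming the usual microRNA-style cassette suited to such a promoter. Erasing the contrast would require podocytes to receive the vector and express it nearly as effectively as endothelial cells. Weak leakage is possible, but is unlikely to reach that level. Because TRIM27 is independently regulated in the two cell types, a secondary fall in podocytes is not expected either.

The second question is how much endothelial loss will be visible. Delivery from three injection sites will be uneven, and this promoter's activity varies among vascular beds and can be modest in glomeruli. Endothelium and podocyte foot processes also lie close enough for their fluorescence to blur together. These effects would shrink the measured reduction without moving it to the wrong cell type, and scoring cell bodies helps to separate the signals. Four weeks is normally enough for expression and protein turnover.

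The likeliest pattern is a partial, somewhat patchy loss of TRIM27 in CD31-positive cells, with staining preserved in synaptopodin-positive podocytes, relative to the control hairpin and saline groups, which should resemble each other. Whole-glomerulus intensity will fall less than endothelial intensity. As a rough illustration, a 60% endothelial reduction would lower the total by 30% if endothelium supplied half the signal.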